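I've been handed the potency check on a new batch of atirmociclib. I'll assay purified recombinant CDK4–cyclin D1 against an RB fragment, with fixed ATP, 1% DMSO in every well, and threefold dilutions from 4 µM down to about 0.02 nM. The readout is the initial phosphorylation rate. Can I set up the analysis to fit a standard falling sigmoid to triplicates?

Solvent effects would be most people's worry, but DMSO is constant throughout. The wide dose range gives me more pause, since a concentrated inhibitor can engage a second target that bends the curve. In cells, this compound can lower E2F-regulated proteins and then let several climb back near 4 µM, probably by reaching other CDKs and leaving cells in G2/M.

For that to happen, there must be other kinases to inhibit and a cell cycle to rearrange. My wells contain a single purified kinase and no cells, so the standard analysis stands. I'll subtract the no-enzyme blank, normalise to vehicle, fit a four-parameter logistic to all the doses, and report the IC50 with its confidence interval and the ATP concentration.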